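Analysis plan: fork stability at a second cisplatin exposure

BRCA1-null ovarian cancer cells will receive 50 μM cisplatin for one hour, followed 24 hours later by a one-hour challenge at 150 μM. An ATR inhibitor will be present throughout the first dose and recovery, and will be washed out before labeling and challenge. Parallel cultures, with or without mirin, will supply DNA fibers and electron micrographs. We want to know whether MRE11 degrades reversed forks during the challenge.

Use the standard comparison of mirin against vehicle, and read rescue as protection from degradation.

That reading becomes unsafe when a cisplatin pre-dose has abolished tract shortening in BRCA1-null cells, since mirin then restores reversed forks without any DNA loss visible on fibers. The adaptation requires ATR-dependent induction of the repriming enzyme PRIMPOL. In this design, ATR is inhibited throughout the pre-dose and recovery, so PRIMPOL is not induced and the challenge still causes degradation, much as a single dose does.

For each replicate, we will measure first-label tract lengths on at least 150–200 two-color fibers per condition and calculate the percentage of reversed forks in the matching micrographs. Scorers will be blind to treatment. We expect shorter tracts and fewer reversed forks with vehicle than with mirin. An added microscopy series in BRCA-proficient cells is unnecessary, because its purpose is to investigate rescue when tracts are intact.

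Recovery of tract length and reversed forks with mirin will be reported as MRE11-dependent degradation of reversed forks.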